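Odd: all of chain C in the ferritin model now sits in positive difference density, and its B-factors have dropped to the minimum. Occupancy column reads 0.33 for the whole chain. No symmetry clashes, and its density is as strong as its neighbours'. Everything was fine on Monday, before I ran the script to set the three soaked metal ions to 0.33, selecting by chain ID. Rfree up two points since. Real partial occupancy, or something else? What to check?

This is almost certainly the script. Selecting by chain ID caught the protein in chain C along with the metals, so the model now has a third of the scattering it should. Refinement drove the B-factors to the floor trying to compensate, which left the positive density and raised Rfree. A chain that was really at one-third occupancy would have weaker density than its neighbours.

To confirm it, compare the occupancy column in Monday's file with the script's direct output. Check the other chains too, along with any waters or ligands labelled C.

Go back to Monday's model, since resetting the occupancies in the current one would leave the distorted B-factors and lose any alternate-conformer values. Select the metals by residue name and number as well as chain, and have the script print how many atoms it changed, which should be three. If you've done rebuilding since that you want to keep, copy Monday's occupancies and B-factors onto the current protein atoms instead. After refining with the same free set, the difference density should clear and Rfree should return to about its old value.

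While you're there, check that the metals really did get 0.33. That is the value for a fully occupied site on a crystallographic threefold, which is common in ferritin, but an ion off the axis should have its occupancy refined and checked against the anomalous map.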